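A faint yellow patch may be all you see after injecting a leaf with a perfectly good wall-digesting enzyme. Some pectate lyases work best in acid and others in alkali, so a single buffer can all but silence one while flattering another. Whenever competitors differ in their needs, uniform conditions build a bias into the ranking.

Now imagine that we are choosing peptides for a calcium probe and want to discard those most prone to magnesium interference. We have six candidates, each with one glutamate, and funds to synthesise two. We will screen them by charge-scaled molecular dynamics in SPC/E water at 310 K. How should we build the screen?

Think of the ions as the enzymes, and of the scaling factor as their buffer. Pick 0.8 for both, and magnesium is reasonably described while calcium can bind too weakly, probably because real calcium keeps more of its charge. Magnesium gains about 3 kJ/mol that it hasn't earned, which may leave the peptides' order unchanged but make all six look more prone to interference than they are.

So give each ion its own factor. You would choose an enzyme's buffer for peak activity, but here you choose the value that reproduces measured acetate binding. Begin with 0.80 for magnesium and 0.85 for calcium, scale the binding partner to match, and neutralise the system. Once both standard binding free energies are in the experimental range, screen the peptides, crediting them only with preferences well beyond acetate's.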